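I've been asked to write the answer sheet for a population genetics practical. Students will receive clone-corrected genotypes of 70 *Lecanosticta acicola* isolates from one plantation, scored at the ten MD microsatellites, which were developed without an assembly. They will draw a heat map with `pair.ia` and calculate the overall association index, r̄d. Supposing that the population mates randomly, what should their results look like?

Before writing "no association anywhere", I should ask whether ten labels really mean ten things. Probes picked without a map can land on the same spot, and then their readings agree for a reason that has nothing to do with the process being studied.

Each cell in this heat map compares two markers. Mating can break up associations between distant ones, but will hardly ever separate two that share sequence. Those cells should stand out and raise the overall index, and students would take the excess as evidence of clonal reproduction.

Which cells are affected is a matter of genome position. The assembly puts MD11 inside MD1 and has MD6 overlapping MD10, so I expect those two to be elevated, although I can't say how strongly. The sheet will explain that there are no more than eight independent loci. I'll supply the uncorrected genotypes too, and have students drop one marker from each pair, reassign genotypes, clone-correct and run `ia` with 999 permutations. That version should give r̄d near zero.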